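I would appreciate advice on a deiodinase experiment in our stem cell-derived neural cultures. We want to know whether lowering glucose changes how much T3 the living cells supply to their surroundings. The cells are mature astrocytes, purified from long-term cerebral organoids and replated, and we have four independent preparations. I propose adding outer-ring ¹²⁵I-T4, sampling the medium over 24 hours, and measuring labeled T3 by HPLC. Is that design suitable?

A medium sample reveals only the T3 that has survived and been exported. That causes trouble in young, precursor-rich organoids, where active D2 may yield no detectable T3 outside the tissue and a sonicate assay is needed. Your cells are mature astrocytes, which do export T3, and their release of it is what you want to measure. Go ahead with your design.

Purify the tracer on the day of use. Give both glucose conditions the same T4 concentration, medium volume and binding protein content, and incubate cell-free wells of each medium alongside them. Harvest separate wells at several times, such as 4, 8 and 24 hours, and measure their cell protein.

For each sample, find the share of counts in T3 and subtract the cell-free value. Double this, because half the label from converted T4 becomes iodide, and multiply by the pmol of T4 supplied. Express release per mg protein per hour over the linear interval, then compare the glucose conditions within each of your four preparations.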